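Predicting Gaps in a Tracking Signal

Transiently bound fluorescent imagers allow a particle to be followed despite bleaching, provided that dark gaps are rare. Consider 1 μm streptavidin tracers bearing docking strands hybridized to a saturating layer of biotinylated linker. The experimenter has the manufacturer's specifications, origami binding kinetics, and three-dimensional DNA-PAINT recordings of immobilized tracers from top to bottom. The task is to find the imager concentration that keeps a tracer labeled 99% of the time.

The unlabeled fraction is (1 − p)^N, where p = k_on c/(k_on c + k_off) and N counts reachable sites. Manufacturer capacity can exaggerate N a thousandfold, suggesting far too little imager. Hundreds per tracer are plausible, though support comes from a single bead product. To determine N, tally distinct binding events across each immobilized tracer. Simulate how that tally grows with N under the recording conditions, then invert the relationship. Retaining the simulation's on-rate, choose c so that the unlabeled fraction falls below 0.01 even for sparsely coated tracers.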